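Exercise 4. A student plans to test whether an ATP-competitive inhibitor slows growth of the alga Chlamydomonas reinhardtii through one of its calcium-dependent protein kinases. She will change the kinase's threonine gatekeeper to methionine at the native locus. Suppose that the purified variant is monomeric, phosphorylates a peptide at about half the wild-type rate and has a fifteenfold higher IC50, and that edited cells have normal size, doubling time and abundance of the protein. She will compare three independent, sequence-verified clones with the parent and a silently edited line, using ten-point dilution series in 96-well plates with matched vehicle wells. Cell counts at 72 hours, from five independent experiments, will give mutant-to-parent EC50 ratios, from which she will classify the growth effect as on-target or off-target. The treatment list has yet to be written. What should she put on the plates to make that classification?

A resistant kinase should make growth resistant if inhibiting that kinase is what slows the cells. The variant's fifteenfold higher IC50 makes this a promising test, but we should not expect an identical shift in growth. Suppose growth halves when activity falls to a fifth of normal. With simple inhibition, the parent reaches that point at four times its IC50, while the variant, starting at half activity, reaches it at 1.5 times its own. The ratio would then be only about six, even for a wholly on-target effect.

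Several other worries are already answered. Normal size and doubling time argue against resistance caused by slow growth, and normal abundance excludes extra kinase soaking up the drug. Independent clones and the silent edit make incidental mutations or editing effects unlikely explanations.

But why do cells with half the kinase activity grow normally? They may have activity to spare, or they may lean harder on another kinase. Chlamydomonas has several related calcium-dependent kinases, and an ATP-competitive compound could well inhibit one of them. The edit would then protect the intended target while making growth more dependent on a second, sensitive one. Those effects could cancel in all three clones, giving a ratio near or below one even if the drug acts on-target in the parent.

She should identify the likeliest backup among coexpressed relatives and pathway partners. Alongside her inhibitor and vehicle, all five lines should then receive full series of a selective inhibitor of that backup and of a second target inhibitor that the variant resists and that spares the backup in enzyme assays.

Resistance confined to the target inhibitors would support on-target action. Hypersensitivity to the backup inhibitor, without hypersensitivity to the sparing compound, would suggest compensation. If her own compound shows no shift, she should leave it unclassified rather than call it off-target.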